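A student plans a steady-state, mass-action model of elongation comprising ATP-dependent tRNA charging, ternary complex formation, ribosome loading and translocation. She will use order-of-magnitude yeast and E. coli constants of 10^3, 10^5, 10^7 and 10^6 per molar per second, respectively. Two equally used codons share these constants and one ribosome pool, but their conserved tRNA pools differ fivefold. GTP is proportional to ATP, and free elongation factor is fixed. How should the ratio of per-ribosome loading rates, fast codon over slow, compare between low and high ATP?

The ratio should be larger at low ATP and should fall towards five as ATP rises. Energy shortage widens the advantage of the fast codon.

The loading rate per waiting ribosome is the loading constant multiplied by the concentration of the matching ternary complex. The codons share that constant, so their rate ratio equals the ratio of their ternary complexes.

At steady state, equally used codons carry the same flux, J. Sustaining it requires a certain amount of each tRNA to be uncharged, awaiting ternary complex formation, or on ribosomes awaiting translocation. Call this amount D. It is the same for both tRNAs because their fluxes and constants are the same. Each of these steps is driven by ATP or GTP, so D is proportional to J/[ATP]. With total pools of 5N and N, the ratio is (5N − D)/(N − D).

Raising ATP increases J less than proportionally, because the loading step does not itself speed up with ATP and the ribosome pool is finite. D therefore falls. At high ATP, nearly all tRNA is in ternary complexes and the ratio approaches five. At low ATP, the same subtraction takes a much larger share of the small pool. For illustration, D = 0.1N gives about 5.4, whereas D = 0.8N gives 21.

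One might worry that rough constants borrowed from two organisms could determine this outcome. However, their numerical values never entered the argument. Together with the pool sizes, they set how large the effect is and the ATP range over which it appears, but any positive values shared by both codons give the same direction. Order-of-magnitude estimates are sufficient for her comparison: lowering ATP slows loading disproportionately at the codon with the scarcer tRNA.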